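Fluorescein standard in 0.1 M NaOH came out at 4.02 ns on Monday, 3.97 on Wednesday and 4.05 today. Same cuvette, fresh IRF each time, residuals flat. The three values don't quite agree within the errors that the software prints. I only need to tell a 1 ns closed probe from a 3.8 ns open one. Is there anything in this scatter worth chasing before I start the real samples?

No, go ahead with the real samples. Your values average 4.01 ns with a standard deviation of 0.04 ns, or 1%, which is normal repeatability and right where fluorescein in NaOH should be. The gap between your closed and open probe is 2.8 ns, about 70 times that scatter.

The printed errors usually reflect only photon counting statistics, assuming a perfect model and IRF. They leave out small daily changes in timing, temperature and background, so repeats on different days commonly disagree by more than the software suggests. Your 0.04 ns is the more realistic uncertainty to quote.

For the samples, measure closed and fully open controls in your assay buffer, then fix those lifetimes and fit only the amplitudes in mixtures. About 10,000 counts in the peak channel is plenty, with the count rate near or below 1% of the repetition rate. If you want the fraction of open probe, use amplitude fractions calibrated against those controls, since the open form gives roughly four times as many photons per molecule and dominates an intensity weighted average.

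Keep running the fluorescein at the start of each session, and investigate only if it moves outside about 3.9 to 4.15 ns, drifts steadily one way or develops structured residuals.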